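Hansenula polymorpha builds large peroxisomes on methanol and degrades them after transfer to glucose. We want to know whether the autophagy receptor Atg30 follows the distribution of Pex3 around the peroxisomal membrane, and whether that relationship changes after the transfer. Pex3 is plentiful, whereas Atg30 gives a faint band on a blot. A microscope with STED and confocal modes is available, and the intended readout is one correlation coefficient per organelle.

The design follows from how each intensity arises. At every membrane position, the recorded value is a real signal plus noise from incomplete labelling and photon counting. Independent noise adds variance to each channel without adding covariance. Pearson's r divides covariance by both standard deviations, so

observed r ≈ true r × √(q1 × q2),

where each q is the real fraction of that channel's variance. Hypothetical fractions of 0.9 and 0.1 would turn 0.7 into 0.21.

STED shrinks the spot and so samples fewer molecules and photons. Plentiful Pex3 can tolerate this, but Atg30 may break into chance dots that reveal its location while leaving q tiny. A change in abundance then mimics a change in colocalisation. Each channel therefore needs its own treatment.

1. Give Pex3 HaloTag, which tends to label more densely than SNAP, and image it by STED with silicon rhodamine.
2. Fuse Atg30 to GFP and record it confocally, pooling more molecules per spot. Acquire it before or interleaved with STED, and check registration.
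3. Pilot the lowest-expression condition, since the preference for GFP rests on observed signal quality and no measured bias. Confirm location by STED in a separate Atg30-Halo strain. Use dual STED only if both profiles are well labelled and reproducible. Repeat frames expose photon noise but cannot expose missing labels.
4. Trace each Pex3 outline, sample both channels along it, and calculate r. Report the distribution alongside Atg30 intensity and against circularly shifted profiles.
5. Compare mean Atg30 intensity on exposed membrane and at organelle contacts, because r hides redistribution and unresolved neighbouring membranes can inflate it.
6. Match growth time and organelle size between samples.

The result describes co-distribution at roughly 250 nm resolution. Near-zero values from dim organelles, or ones smaller than that, do not establish independence.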